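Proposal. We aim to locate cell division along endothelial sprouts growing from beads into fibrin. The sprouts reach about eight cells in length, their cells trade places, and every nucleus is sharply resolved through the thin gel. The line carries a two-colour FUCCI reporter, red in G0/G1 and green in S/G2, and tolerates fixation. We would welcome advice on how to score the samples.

Review. Most readers would worry about missing deep nuclei, but yours are all resolved.

My concern is that the handiest readout gives one value to two successive stages. If stages vary in opposite ways, each subtracts from the other, and a strong pattern looks weak. Bacterial heat measurements have a similar difficulty: a toxic additive can shift both maximal growth rate and apparent nutrient affinity, yet leave the single rate that combines them almost unchanged.

Here green merges S with G2, in cells free to move between replicating and dividing. In invading tumour strands, cells can copy their DNA at the rear and advance during G2, so leaders may divide most despite labelling least with EdU. If sprouts do likewise, green would look fairly even, and you would miss a concentration of divisions at the tip. Laboratories disagree even about tumours, so this is a suspicion to test.

Score each rank from the tip using EdU for S, phospho-histone H3 for mitosis, and cytoplasmic cyclin B1 without phospho-histone H3 for G2. Plot the fractions separately, then G2/S, which should be flat if positions are fixed and phase durations uniform. If it rises tipward, vary the EdU pulse from 15 to 120 minutes and fix immediately. Under drift, the older, unlabelled G2 cells should lie furthest forward. Confirm by counting divisions per cell-hour in movies.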